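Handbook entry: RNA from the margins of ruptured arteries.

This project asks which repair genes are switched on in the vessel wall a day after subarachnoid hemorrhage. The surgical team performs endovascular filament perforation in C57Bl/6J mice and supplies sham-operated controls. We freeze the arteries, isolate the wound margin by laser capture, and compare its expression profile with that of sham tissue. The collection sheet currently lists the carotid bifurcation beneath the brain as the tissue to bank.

Bank the entire intracranial internal carotid, starting at the carotid canal, or you may profile unpunctured wall.

1. Cut flush with the canal's inner opening under direct vision. In this strain, filaments usually appear to exit proximally, where the artery bends sharply.
2. Include the bifurcation and the start of both branches, because sites vary between animals.
3. Section from the proximal end and capture only around a visible breach, since position alone cannot identify the wound.
4. Check beforehand with filaments left in freshly euthanized pilots, because the evidence is limited and strain or filament size probably matters.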